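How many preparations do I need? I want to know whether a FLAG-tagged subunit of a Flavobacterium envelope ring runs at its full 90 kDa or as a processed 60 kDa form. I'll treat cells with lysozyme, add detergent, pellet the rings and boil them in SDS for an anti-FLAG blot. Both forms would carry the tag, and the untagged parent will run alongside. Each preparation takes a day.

Best answer: Antibody cross-reaction is the usual concern, but your untagged lane covers it.

You are also digesting something while it is still enclosed, which often leaves part of it intact. With whole cells, leftover peptidoglycan probably carries OmpA-like proteins into the pellet in bulk. That may happen to you, and for microscopy you would want to digest the pellet and spin it again. But those passengers only mislead a method that sees them. They carry no tag, boiling in SDS separates the subunits, and extra protein won't turn a 90 kDa chain into a 60 kDa one.

Keep your protocol and make three preparations from independent cultures. Run them with the parent and size markers on one gel, and report the size of the tag-dependent band in each.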